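With the labelling enzyme APEX2 on its N-terminus, the protein Tau can stop binding cells, although its known binding repeats are intact. The enzyme probably covers another binding region, and the cells appear to lack a receptor. In general, binding measured with a composite molecule reflects all of its parts.

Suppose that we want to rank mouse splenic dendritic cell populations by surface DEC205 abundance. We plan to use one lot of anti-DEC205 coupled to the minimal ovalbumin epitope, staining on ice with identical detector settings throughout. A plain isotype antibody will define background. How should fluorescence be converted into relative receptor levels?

Here too, a composite is being used to infer which receptors cells possess, and its extra piece may remove or create interactions. The antibody takes Tau's place and the peptide takes the enzyme's. The error happens to run the other way, however: receptor-poor cells will seem to have too much DEC205.

The minimal epitope binds dendritic cells independently, even on ice, and subtracting a plain isotype leaves that signal in. Base the ranking on saturating, cargo-free antibody. Before interpreting any conjugate staining, include a similarly loaded isotype and compete with 100 µg/ml unlabelled antibody and 15 µM free peptide, separately and together. For each population, calculate (unblocked − blocked)/(unblocked − background) from medians. If the probe must carry antigen, fuse the full-length protein genetically and verify complete receptor blockade.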